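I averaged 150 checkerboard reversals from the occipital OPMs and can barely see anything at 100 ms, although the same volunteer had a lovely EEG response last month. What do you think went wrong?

My best bet is that the response is buried in low-frequency interference or movement noise, since 150 reversals should normally be enough. Look at the prestimulus baseline of your average. You expect a response of a few hundred femtotesla, so similar baseline swings point to noise, while a quiet baseline points to placement, timing or the stimulus.

I'd check these in order:

- Noise may be dominating the average. Filter at 2 to 40 Hz, drop bad channels and trials, and regress out references if you have them. If shared noise remains, try first-order homogeneous field correction. On a small patch it also shrinks the response, so judge it by signal-to-noise ratio with and without it. Check for saturation too, which processing cannot repair. Next time, support the head and zero the sensors in the final viewing position.
- The sensors may have missed the peaks. Radial fields peak on either side of the source, so a small patch over Oz can sit near the null. Cover about 5 cm to each side and above, close to the scalp, and plot channels individually because opposite polarities cancel.
- The triggers may be off. A fixed display delay shifts the peak, while tens of milliseconds of jitter smear it. Search from 50 to 200 ms, and epoch on a photodiode next time.
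- The stimulus may suit EEG better. Full-field patterns activate opposing cortical surfaces whose fields partly cancel, and MEG barely sees the radial currents that remain. Try one lower quadrant, and check that the display isn't much dimmer than last month's.

Before rebooking, overlay the cleaned odd and even trial averages. If both show the same deflection, you probably have a usable response already.

For the repeat, I'd use high-contrast, one-degree checks, two reversals per second and 300 to 400 trials, with a fixation dot and nonmagnetic glasses if needed. Record two minutes of empty room with the display on and off to see whether it adds noise. If you still see nothing, add simultaneous EEG at Oz. A clear P100 would then send me to test the OPMs with a known coil signal.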